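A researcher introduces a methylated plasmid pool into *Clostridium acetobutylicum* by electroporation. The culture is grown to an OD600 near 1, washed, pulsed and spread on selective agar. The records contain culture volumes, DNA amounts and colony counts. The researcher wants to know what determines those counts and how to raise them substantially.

Transformants equal cells pulsed times the fraction that survive and acquire plasmid. Waiting for density raises the first factor severalfold but may lower the second far more. Therefore, harvest at OD600 0.2–0.25.

Cell number scales with density times volume, so replacing 60 mL at OD600 1 takes 60 × 1/0.2 = 300 mL. Wash twice in cold anaerobic sucrose-phosphate buffer, concentrate 200-fold and add DMSO to 10%, which reportedly permits freezing.

Yield can rise by orders of magnitude, though not every laboratory benefits. Test early against late harvests, matching final cell concentration and recovery time.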